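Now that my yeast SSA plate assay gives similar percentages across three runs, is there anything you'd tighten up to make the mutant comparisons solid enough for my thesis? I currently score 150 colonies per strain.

Three consistent runs suggest the assay is reproducible, and 150 colonies per strain per run is enough for large differences. Near 50%, each run has a 95% sampling margin of about eight percentage points, so differences of 20 points should be convincing, while those around 10 will need more replication.

I'd tighten these things before collecting the final set.

1. Use two independent isolates of each mutant, starting every culture from a separate colony. For your central result, add complementation to show that the phenotype belongs to the gene.
2. Run wild type alongside the mutants every time, and include a known SSA-defective strain such as rad52, or rad1 if your substrate leaves nonhomologous tails.
3. Report survival relative to uninduced plating as well as the percentage of survivors with the SSA phenotype. A mutant can repair poorly while nearly all its survivors still use SSA.
4. Code the plates and score them by a fixed rule, giving slow growers enough time to appear.
5. Check about ten colonies per class by PCR for wild type and key mutants. If SSA deletes one marker and rebuilds another, sequence 10 to 20 double negatives per strain before calling them end joining. In some mutants they carry the SSA product yet fail to grow on the replica, possibly through slow repair or silencing. Add that fraction of the class to your SSA count.
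6. If the break is induced, also confirm comparable cutting, since poor induction can resemble a repair phenotype. Where plates and sequences disagree, test for delayed SSA with a qPCR time course across the rebuilt junction.

For the analysis, treat each independent culture as one replicate. Plot every value with the mean, and report the difference from wild type with its 95% confidence interval. An ANOVA with run as a blocking factor, followed by Dunnett's test, works for mid-range percentages. Near 0 or 100%, use logistic regression allowing for overdispersion.

If you need to resolve a subtle effect, decide on five or six cultures in advance and score about 300 colonies from each. Otherwise, keep the protocol as it is. If your three runs used independent cultures with matched wild type, and the genotypes agree with the plate scores, they can go straight into the thesis.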